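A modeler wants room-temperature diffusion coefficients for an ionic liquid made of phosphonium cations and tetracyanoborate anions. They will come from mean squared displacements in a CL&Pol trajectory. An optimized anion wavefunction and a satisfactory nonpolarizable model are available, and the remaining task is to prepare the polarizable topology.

Simulated displacements arise from forces, which depend on local electric fields. Each Drude adds an energy −αE²/2, so a field error δE contributes approximately −αE·δE, a term absent from fixed-charge models. CHELPG fits exterior potentials and may misassign buried atoms' charges. This plausibly explains why polarization can bring anion aggregation and roughly four- to sevenfold slower diffusion.

We therefore partition the electron density ρ directly.

1. Free-atom densities define the weights w_A = ρ_A⁰/Σ_J ρ_J⁰.
2. Each atom then has charge q_A = Z_A − ∫w_Aρ dr and dipole μ_A = −∫(r − R_A)w_Aρ dr.
3. To retain that dipole, place corrections on the atom and its neighbors satisfying Σ_J δ_AJ = 0 and Σ_J δ_AJ R_J = μ_A.
4. Summing gives q′_J = q_J + Σ_A δ_AJ, the atomic dipole moment corrected Hirshfeld (ADCH) charge that Multiwfn computes.

Average equivalent atoms, preserve the −1 total, and make each core–Drude pair sum to q′. Confine Lennard-Jones well-depth scaling to cation–anion pairs, because weakening like-ion attraction too makes diffusion at least an order of magnitude too fast. Validation remains sparse, so test the resulting density and diffusion against measurements.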